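A test that recognises one version of a molecule can report the others as missing. RNA–DNA hybrids called R-loops are often counted by how much gel signal the enzyme RNase H removes. Some resist it, probably because their displaced DNA strand folds very stably, and go uncounted.

Similarly, the protein antithrombin is used to detect 3-O-sulfate groups on the sugar chain heparan sulfate. It binds only certain arrangements of them, so a knockout can abolish binding while most of the modification remains.

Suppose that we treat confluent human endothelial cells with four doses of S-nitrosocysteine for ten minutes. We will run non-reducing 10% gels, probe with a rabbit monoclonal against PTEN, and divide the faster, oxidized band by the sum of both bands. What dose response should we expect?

Here too, one probe must account for every form, and whatever it overlooks leaves the total. The antibody corresponds to the nuclease or antithrombin, and oxidized PTEN to the overlooked variant. In rat smooth muscle cells, S-nitrosocysteine yields a form that one monoclonal detects poorly, probably through epitope masking. If endothelial cells behave alike, the curve will be misleadingly shallow.

To find out, incubate portions of each SDS lysate with vehicle, 20 mM DTT or 20 mM ascorbate for 30 minutes at 25°C in the dark. Plot loss of the reduced band against untreated cells, normalized to total protein. If a hidden disulfide explains the loss, DTT should restore the band and ascorbate should not.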